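Someone testing gene-silencing hairpins would assume that the more a reporter glows, the weaker the silencing. But when a long target sequence follows the fluorescent gene, hairpins aimed at its far end tend to leave more light, possibly because translation continues or the RNA folds differently. Good hairpins get rejected.

Someone counting chromosomes with Hi-C, a method that sequences DNA contacts, would likewise trust the read count. However, the inactive X yields more reads than an equally abundant active X, possibly owing to its folding, and can appear to have gained copies.

The mechanisms differ, but in each case the things compared are unequal in a side property that moves the number.

**Exercise**

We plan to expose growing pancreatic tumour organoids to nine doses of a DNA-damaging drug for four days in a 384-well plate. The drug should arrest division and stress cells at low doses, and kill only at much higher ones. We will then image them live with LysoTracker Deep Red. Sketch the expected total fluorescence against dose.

**Solution**

Ask what else separates the groups, since anything that adds signal will be mistaken for stress. For hairpins it was target position, and for chromosomes perhaps folding. Here it is how much living tissue remains. Untreated organoids accumulate the most, so a student expecting a stress-driven hump could see none and wrongly call the low doses inactive.

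In prostate cancer spheroids, total Deep Red measures viability: the dye marks the living outer layers and its total closely follows ATP downward. Arrest lifts mean intensity too little to offset lost growth. If organoids behave alike, your sketch should show a modest step down for arrest and a larger one for killing.

That extension needs checking. Add a caspase-3/7 probe with the drug, stain afterwards with 20 nM Deep Red, and follow uptake to fix a reading time. Measure ATP in the same wells, normalize to vehicle, and fit each step separately. If the total is reporting viability, corresponding EC50s should generally agree within twofold.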